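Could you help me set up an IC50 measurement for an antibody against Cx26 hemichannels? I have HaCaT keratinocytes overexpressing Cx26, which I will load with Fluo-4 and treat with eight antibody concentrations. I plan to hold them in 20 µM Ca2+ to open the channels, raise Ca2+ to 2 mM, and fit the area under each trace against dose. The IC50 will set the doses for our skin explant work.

Hold the cells in 60 µM Ca2+ instead, for 15 minutes at room temperature. Much of your area comes from a broad wave that follows the initial spike and peaks at 2–3 minutes. In these cells, a 20 µM start abolishes it, leaving little signal for the antibody to reduce and a poorly defined IC50. Take a baseline, raise Ca2+ to 2 mM, and record for ten minutes. Run untreated cultures and cultures with a validated hemichannel blocker alongside, and fit your doses across the range between those two controls.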